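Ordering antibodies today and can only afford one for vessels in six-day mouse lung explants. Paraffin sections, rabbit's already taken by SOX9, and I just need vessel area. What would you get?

I'd get rat monoclonal anti-endomucin, clone V.7C7. It works reliably in mouse paraffin sections, gives strong capillary staining that is easy to threshold, and pairs with rabbit SOX9.

For the first run:

1. Cut 5 micron sections and heat retrieve for 20 minutes in the buffer you use for SOX9. Citrate at pH 6 is a good default.
2. Block for an hour in 5% donkey serum, then incubate both primaries overnight at 4°C, starting endomucin at 1:200.
3. Detect with a far-red anti-rat secondary at 1:500, cross-adsorbed against mouse and rabbit. Far-red avoids much of the tissue autofluorescence.
4. Measure positive area as a fraction of tissue area, excluding airway lumens, with one threshold across three or more spaced sections per explant.

Include an uncultured lung section and a no-primary control. Vessels can regress without blood flow, so these help distinguish sparse vessels from failed staining. Unperfused vessels also collapse, so report the result as endothelial area.

Endomucin is weak or absent in arteries. If those matter, or you already own an anti-goat secondary and cannot afford an anti-rat, buy R&D Systems' goat polyclonal anti-mouse CD31 instead. Avoid the common rat CD31 clone MEC13.3, which performs poorly in routine formalin-fixed paraffin sections.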